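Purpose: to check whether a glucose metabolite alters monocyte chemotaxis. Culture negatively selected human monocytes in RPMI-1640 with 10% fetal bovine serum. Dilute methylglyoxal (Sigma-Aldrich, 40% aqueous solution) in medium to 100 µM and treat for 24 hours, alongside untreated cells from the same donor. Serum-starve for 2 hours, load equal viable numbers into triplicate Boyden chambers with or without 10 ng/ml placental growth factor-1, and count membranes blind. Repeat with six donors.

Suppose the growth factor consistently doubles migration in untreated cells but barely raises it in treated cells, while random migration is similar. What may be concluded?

Monocytes respond to traces of endotoxin, and only treated cells receive the methylglyoxal stock. However, a 40% solution is roughly 6.5 M, so reaching 100 µM dilutes it about 65,000-fold. Delivering even 10 pg/ml would require around 650 ng/ml in the bottle, which is implausible for an acidic, concentrated aldehyde that does not support bacterial growth. Equal viable loading and similar random migration also argue against cell death or general immobility. Across these six donors, 24 hours of exposure to 100 µM methylglyoxal impairs the monocyte migratory response to placental growth factor-1 while sparing basal motility. Whether the defect lies at its receptor, VEGFR-1, or downstream remains open.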